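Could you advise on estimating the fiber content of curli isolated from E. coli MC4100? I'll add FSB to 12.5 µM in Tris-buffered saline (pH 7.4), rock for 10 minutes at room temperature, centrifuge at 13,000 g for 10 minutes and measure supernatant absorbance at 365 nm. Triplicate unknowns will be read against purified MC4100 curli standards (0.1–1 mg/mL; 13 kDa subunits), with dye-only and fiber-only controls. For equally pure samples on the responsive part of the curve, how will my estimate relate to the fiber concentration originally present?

Let's follow the dye. Curli binds FSB and carries it into the pellet, so more fiber leaves less absorbance in the supernatant. Our standards span about 8 to 77 µM in subunits against 12.5 µM dye, so the curve may flatten as dye runs out, but we are working on its responsive part.

Could FSB reshape the fibers that we are measuring? To bias the estimate, it would have to change their binding capacity or sedimentation differently in the unknowns and the standards. Curli is a very stable amyloid that resists SDS and normally needs treatment such as concentrated formic acid to depolymerize. Ten minutes with micromolar dye at pH 7.4 is very unlikely to dismantle it, and any subtle rearrangement would occur equally in standards of the same material.

We might also worry that unpelleted fibers would scatter light at 365 nm. Isolated curli aggregates generally pellet well under these conditions, and the fiber-only control would reveal any meaningful residue.

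Our estimate should therefore match the fiber concentration originally present, within ordinary assay error and with no systematic shift caused by the dye. We resuspend the fibers evenly before sampling, read the drop from the dye-only absorbance against the standard curve, and correct for any dilution.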